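Dear student,

What else can move a score? Psychologists count choices of the poorer of two options as exploration. After the rewards are swapped, however, the poorer option is the old favourite, so people with stronger habits appear more adventurous.

Similarly, mice with a compressed spinal cord are often graded by their gait. A group that swims faster can nonetheless take shorter strides and be ranked weaker, probably because pain makes them walk guardedly. Both scores respond to something besides their target.

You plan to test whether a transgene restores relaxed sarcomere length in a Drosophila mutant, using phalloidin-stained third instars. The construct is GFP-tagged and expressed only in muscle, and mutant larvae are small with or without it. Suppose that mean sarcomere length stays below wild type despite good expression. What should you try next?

Your groups also differ in something besides the target. Small size can lower sarcomere length much as habit raises an exploration score or pain may shorten a stride. You could discard a working construct for failing to cure what is only smallness.

Before making another, plot sarcomere length against fibre length within each genotype, because laboratories disagree about this relationship. Then compare all three genotypes using VL3 fibres within one prechosen window, say 400–500 µm, averaging per larva. If sizes barely overlap, collect better-matched larvae. Avoid TM6B siblings carrying Tubby, which itself shortens sarcomeres, and test crawling before claiming rescue, since less active muscle can have longer ones.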